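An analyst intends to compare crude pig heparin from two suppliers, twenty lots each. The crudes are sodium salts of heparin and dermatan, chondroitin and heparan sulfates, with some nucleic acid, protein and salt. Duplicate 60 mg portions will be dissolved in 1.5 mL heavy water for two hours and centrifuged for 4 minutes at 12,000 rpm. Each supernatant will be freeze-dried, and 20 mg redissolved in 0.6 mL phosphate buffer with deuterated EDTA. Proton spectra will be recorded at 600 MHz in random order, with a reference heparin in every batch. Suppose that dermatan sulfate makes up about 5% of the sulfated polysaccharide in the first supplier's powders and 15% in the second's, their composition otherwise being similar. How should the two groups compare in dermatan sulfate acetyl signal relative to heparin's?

Proton signal areas are proportional to the number of contributing nuclei. At 600 MHz, the N-acetyl methyl signal of dermatan sulfate, near 2.08 ppm, can be distinguished from heparin's, near 2.05 ppm, and EDTA limits broadening by paramagnetic metals. Dermatan sulfate has an acetyl group on essentially every disaccharide, whereas only a minority of heparin's are acetylated, so even 5% gives a clear signal.

Analysing only the supernatant would distort the comparison if one polysaccharide were selectively left in the pellet. However, these sodium salts dissolve readily at 40 mg/mL over two hours, and a brief spin removes insoluble debris while leaving dissolved chains in solution. Their proportions should carry through to the spectrum.

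The second supplier's lots should therefore show a dermatan-to-heparin acetyl ratio roughly three times that of the first. If heparin makes up most of the remainder, the estimate is (15/85)/(5/95), or about 3.4-fold, with some lot-to-lot scatter around each group's mean.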